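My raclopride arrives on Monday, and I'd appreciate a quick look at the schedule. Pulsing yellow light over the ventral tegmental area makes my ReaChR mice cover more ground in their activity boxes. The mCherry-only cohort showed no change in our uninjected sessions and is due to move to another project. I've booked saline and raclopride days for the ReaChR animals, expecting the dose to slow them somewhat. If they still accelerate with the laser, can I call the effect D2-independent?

Keep the mCherry cohort and book it for the same counterbalanced injections and illumination. Under raclopride, mice without any opsin can accelerate during laser delivery despite ignoring it when undrugged. This isn't established across setups, so measure it in your boxes.

Take each animal's laser-on minus baseline distance per minute. Then subtract the mCherry mean under raclopride from the ReaChR mean under raclopride. You can claim a surviving effect only if that difference has a confidence interval above zero. Similar rises with a wide interval leave D2 dependence undecided.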